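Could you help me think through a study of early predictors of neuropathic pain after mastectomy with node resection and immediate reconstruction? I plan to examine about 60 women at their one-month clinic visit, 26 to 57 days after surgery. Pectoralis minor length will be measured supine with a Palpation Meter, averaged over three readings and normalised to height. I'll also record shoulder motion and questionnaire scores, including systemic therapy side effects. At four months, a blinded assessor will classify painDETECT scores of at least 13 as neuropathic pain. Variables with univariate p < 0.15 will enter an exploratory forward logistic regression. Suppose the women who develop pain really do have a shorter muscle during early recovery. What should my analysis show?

Your visits span a month of healing, so women seen earlier may have more guarding and a shorter measured muscle. To create or erase an association, though, visit timing would have to differ appreciably between those who do and don't develop pain. With routine scheduling, it should mostly add scatter. Checking postoperative day by outcome and adjusting for it will cover this.

Reconstruction could also make the rib landmark harder to find, and averaging won't remove a consistent placement error. However, everyone has had reconstruction, and calipers measure straight between bony points without following the breast contour. A shared offset cancels, and serious bias would require reconstruction type to track both measurement error and later pain.

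You should therefore see a lower height-normalised length in women who later score at least 13, with an odds ratio below one per unit of length. If roughly 15 to 20 develop pain, a difference of 0.8 standard deviations would pass your screen about nine times in ten, and 0.5 about six times in ten. A substantial effect will probably survive forward selection, although correlated shoulder motion could displace it. Keep the model to about two predictors, expect wide intervals, and report length as a candidate predictor without claiming causation.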